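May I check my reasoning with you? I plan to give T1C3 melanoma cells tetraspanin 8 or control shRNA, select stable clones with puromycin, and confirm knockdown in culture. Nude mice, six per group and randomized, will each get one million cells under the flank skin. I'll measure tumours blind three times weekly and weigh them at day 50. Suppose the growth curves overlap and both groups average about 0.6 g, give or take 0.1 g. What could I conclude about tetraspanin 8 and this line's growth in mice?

We can start by asking how large an effect could hide in those weights. If 0.1 g is the standard deviation, six mice per group give a 95% interval on the difference of roughly plus or minus 0.13 g, or about a fifth of the tumour mass. We would have seen a halving, but could miss a 10% change. If it is the standard error, the interval widens to roughly 0.3 g.

Next, could the knockdown fade during 50 days without puromycin? Silencing does happen, but these are stable clones with an integrated construct, which is inherited without selection and commonly keeps working for weeks. To conceal a strong growth requirement, expression would have to return in most cells very early, or escaping cells would have to take over. A takeover costs time. If a tenth of the cells escaped and the rest couldn't grow, we would start more than three doublings behind and see a delayed curve. Curves that overlap throughout argue against that, and rapid, wholesale loss is unlikely in a verified stable clone. Blotting or staining the excised tumours would be a cheap confirmation.

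We might also wonder whether a peculiarity of the chosen clone masks an effect. It would have to offset the knockdown almost exactly, in both the onset and the rate of growth. That is possible, but much less likely than there being little effect to offset.

So we can reasonably conclude that reducing tetraspanin 8 to the level you achieved has no substantial effect on T1C3 subcutaneous growth in nude mice over 50 days, within the precision above. That reading covers primary tumour growth from a million cells. It leaves open whether residual protein is sufficient, and whether tetraspanin 8 affects invasion or metastasis, which tumour size doesn't measure.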